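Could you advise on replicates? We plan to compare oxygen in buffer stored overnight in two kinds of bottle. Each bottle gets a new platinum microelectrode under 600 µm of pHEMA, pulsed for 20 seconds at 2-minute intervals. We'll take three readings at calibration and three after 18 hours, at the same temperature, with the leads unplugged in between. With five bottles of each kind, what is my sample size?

It is five per kind, provided the readings reflect the bottles, so I checked your closely spaced pulses first. Interrogating a sensor can change it a little each time, and enough repetitions turn that into a false trend. With this coating, pulsing every 2 minutes all day raises current magnitude by roughly 65%, which looks like extra oxygen.

That takes hundreds of pulses, however, and your sensors get six apiece. At around 0.1% each, there is no appreciable accumulation, so keep your schedule.

Average the three final readings for each bottle and convert them using that sensor's own calibration. Then compare the two sets of five values, and report the difference with its confidence interval.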